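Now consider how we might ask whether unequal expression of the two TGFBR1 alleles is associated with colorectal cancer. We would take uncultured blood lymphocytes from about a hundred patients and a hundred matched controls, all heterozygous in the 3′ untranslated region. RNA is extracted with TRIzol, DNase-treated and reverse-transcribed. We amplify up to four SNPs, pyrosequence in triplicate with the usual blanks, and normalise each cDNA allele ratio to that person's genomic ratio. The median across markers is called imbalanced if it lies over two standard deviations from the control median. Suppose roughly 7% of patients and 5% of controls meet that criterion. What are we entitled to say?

Your first comparison is with what the threshold produces by itself. For roughly normal measurements, about 4.6% lie more than two standard deviations from the centre, so 5% of controls is essentially built into the definition. Seven patients against five controls is an excess of two people.

I would also ask whether degraded RNA could leave so few templates that the ratios become erratic. As a rough estimate, 100 ng of lymphocyte RNA represents 100,000 cells. At a few transcripts per cell and 10% conversion, you would have tens of thousands of templates, giving sampling error below half a percentage point in allele fraction. Pyrosequencing itself contributes perhaps two or three points. To produce spurious 60:40 ratios with any regularity, you would need to fall to about a hundred templates, a loss of over a hundredfold. That is unlikely with short amplicons from ordinarily handled, TRIzol-extracted cells. Both alleles should degrade at similar rates, triplicates would reveal erratic amplification, and the median across markers limits the effect of one bad assay.

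Residual genomic DNA could instead pull ratios towards equality, but it would need to rival the cDNA to hide a substantial imbalance. Even a 10% share would only turn 60:40 into 59:41, and DNase treatment should leave less. Your genomic normalisation deals with consistent allelic bias in the assay.

You are entitled to say that you found no evidence of an association between TGFBR1 allelic imbalance in blood lymphocytes and colorectal cancer among these heterozygous individuals. The odds ratio is about 1.4, with a rough 95% interval of 0.4 to 4.7, and the difference is two percentage points, with an interval of roughly minus five to plus nine. That argues against imbalance being common and largely specific to patients, while leaving room for a modest association or an effect confined to colonic tissue.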